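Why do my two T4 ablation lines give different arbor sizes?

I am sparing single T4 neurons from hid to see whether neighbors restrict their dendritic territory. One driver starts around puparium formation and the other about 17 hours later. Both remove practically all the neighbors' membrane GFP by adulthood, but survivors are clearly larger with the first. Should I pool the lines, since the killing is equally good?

The 17-hour head start matters, so keep them separate. T4 dendrites grow from roughly 36 to 72 hours after puparium formation, and Hid can need days to kill cells and have them cleared. Your later line might retain around half its membrane signal as growth ends, then catch up by adulthood. Meanwhile, that material could restrain your survivors.

Treat that as a ballpark from limited data, and dissect both lines at 36, 54 and 72 hours alongside no-hid controls. Using a consistent region and depth, get each brain's R by dividing mean GFP by mean neuropil counterstain. At each age, work out loss as 1 − mean R(ablated) / mean R(control).

Base your main result on the line that removes most during those hours, after checking layers and input targeting. If it also gives the bigger arbors, lingering neighbors probably dampened the other line's phenotype. Driver strength could contribute along with onset, and you would need soma counts or caspase staining to tell whether leftover GFP represents living cells or debris.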